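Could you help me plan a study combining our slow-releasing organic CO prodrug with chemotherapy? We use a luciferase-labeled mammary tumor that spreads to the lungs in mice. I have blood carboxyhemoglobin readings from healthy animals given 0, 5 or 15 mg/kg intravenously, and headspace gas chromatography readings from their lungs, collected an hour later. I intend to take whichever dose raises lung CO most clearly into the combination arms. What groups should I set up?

Lungs contain CO before you give any drug, roughly 8–9 pmol/mg, and your assay counts it along with whatever the prodrug adds. With mice differing by 1–2 pmol/mg, an effective dose may produce no visible rise. Choosing on those readings could build the whole combination study around an unnecessarily high dose, so settle the regimen first.

1. Check tolerability in healthy mice. Keep carboxyhemoglobin as a safety measure, since it predicts efficacy poorly.
2. Run a two- to four-week pilot in your mammary model, starting with about six mice per group. Pair every dose with its matched CO-depleted product. This comparison matters most, because it separates the effect of CO from that of the remaining molecule. Start around 5 mg/kg, bearing in mind that lower doses are untested.
3. Include concurrent schedules with equal weekly totals, such as 5 mg/kg three times weekly and 15 mg/kg once weekly.
4. Image weekly. Fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. Code prodrug as 1 and depleted product as 0, so that negative d means slower growth.
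5. Commit beforehand to advancing the lowest tolerated dose whose 95% confidence interval for d lies below zero and whose effect is large enough to matter.
6. Confirm with histology. Nuclear SP1 staining can add support, but it is not validated for choosing doses.

Then set up four groups at that regimen: depleted product, prodrug, chemotherapy plus depleted product, and chemotherapy plus prodrug.

Report your lung readings descriptively. Detecting a rise takes about 16×(SD/difference)² mice per group, or 36 for 1 pmol/mg at an SD of 1.5. Other sampling times or mouse strains may show an increase, but let it guide dosing only after showing that it tracks response in your model.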